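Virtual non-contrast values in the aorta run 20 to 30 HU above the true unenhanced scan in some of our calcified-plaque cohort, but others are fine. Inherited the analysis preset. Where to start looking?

Start with the preset's iodine ratio and beam hardening correction. My best bet is that the ratio suits only some of your patients, because the true value changes with body size and kV pair. If the preset's value is too high, iodine is left behind, and an error of 0.1 to 0.2 can produce your offset in a brightly enhanced aorta. Agreement within about 10 to 15 HU is a reasonable target.

The quickest test is to reprocess three bad cases and three good ones with the factory VNC preset, keeping the same ROIs. If the offset disappears, compare the settings and restore the differences one at a time. Save a copy of the inherited preset first.

Then list each patient's error alongside kV pair, body diameter, aortic enhancement and kernel. Errors that follow size suggest that the ratio and correction are mismatched. In Siemens Liver VNC, use a head-sized iodine ratio with the correction on, since a body-sized ratio would count size twice. Which patients read high depends on the acquisition, as the ratio can rise with size in sequential 80/140 kV scans yet fall in split-filter scans. Errors confined to one kV pair mean that protocol needs its own ratio. Errors that grow with enhancement also fit a wrong ratio, although some residual is common in the arterial phase even with correct settings, so use a venous phase if you have one.

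Next, check the maximum HU limit, which someone may have lowered to keep plaque out of the subtraction. Brightly enhanced blood can then exceed it and escape processing, giving bright speckles or patches in the lumen. Raising the limit fixes that.

If the error follows plaque burden instead, look at the ROIs, since blooming or a slight mismatch between scans can bring calcium into the measurement. Use a small central ROI at a plaque-free level on both scans, with matched slice thickness and a quantitative kernel.

Should the offset survive all this, measure the ratio with iodine tubes in phantoms of two sizes to find your scanner's trend, then reprocess the whole cohort consistently. Keep the true unenhanced scans for plaque scoring either way, because VNC removes some calcium along with the iodine.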